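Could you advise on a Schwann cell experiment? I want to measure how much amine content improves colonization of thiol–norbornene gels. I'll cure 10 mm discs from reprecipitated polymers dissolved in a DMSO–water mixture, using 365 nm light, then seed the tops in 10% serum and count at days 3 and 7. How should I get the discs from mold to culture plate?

You needn't fear UV damage, as the lamp is off before any cells arrive. I'd think instead about casting a solid that retains its own reaction mixture. Anything that fails to join a network escapes slowly, however clean the starting materials were. If it troubles cells more on some compositions than on others, it distorts the very trend being measured.

In your discs, DMSO or loose chains might depress counts most where amines are scarce, making the amines look more valuable than they are.

That is an extrapolation from thiol–acrylate gels. With those, a quick rinse can leave neutral and weakly charged discs poorly colonized, probably because of residues, while highly cationic ones do well. Dialyzing the finished gels can close the gap.

To find out whether yours behave similarly, prepare each composition three ways: rinsed only, given one hour in 70% ethanol, and dialyzed for several days in daily-changed water before that ethanol step. Wash all three times in sterile PBS, equilibrate in medium for an hour, and seed together. Lengthen dialysis until counts on amine-free discs stop rising, and measure the amine benefit there.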